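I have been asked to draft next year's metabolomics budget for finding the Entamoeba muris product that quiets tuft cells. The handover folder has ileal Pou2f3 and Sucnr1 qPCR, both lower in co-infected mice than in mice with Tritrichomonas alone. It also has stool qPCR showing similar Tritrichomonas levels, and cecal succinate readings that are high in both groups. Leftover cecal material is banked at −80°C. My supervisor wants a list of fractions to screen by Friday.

The whole screen assumes that an inhibitor exists, which rests on both groups carrying equal amounts of Tritrichomonas. Nothing in this folder establishes that. Stool copies can stay level while the cecum loses protists, and tuft transcripts follow the cecal load. The succinate doesn't reassure me, since it can remain high as the response fades. Ileal contents would amplify too inconsistently to help.

My first budget line is therefore qPCR on the banked material. I'll take about 150 mg per mouse, bead-beat on either side of five minutes at 95°C, and read ribosomal DNA copies against an amplicon dilution series. Then I'll model each transcript on log cecal copies, group and sex.

If co-infected mice simply have fewer protists and share the others' line, we could spend a year chasing a molecule we have no evidence for. I would propose studying competition first. If a deficit remains at matched loads, the screen has a rationale. Support for the burden explanation is only correlational, so neither outcome rules out suppression. Friday's budget will make fractionation conditional on this result.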